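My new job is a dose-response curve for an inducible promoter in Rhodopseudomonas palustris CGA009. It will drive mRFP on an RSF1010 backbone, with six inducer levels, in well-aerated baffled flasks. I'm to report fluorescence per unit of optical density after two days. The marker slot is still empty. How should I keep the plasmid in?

The obvious worry is that mRFP needs oxygen, but these flasks will have plenty.

More serious is that burdened cells must grow for days before I look. Any less burdened competitors will increase their share meanwhile. Gene-edited cells can dwindle after polyethylenimine transfection, probably because they took the most toxic reagent and get outgrown. My competitors would be bacteria with no plasmid, and I'd underestimate the promoter's output.

I'll use gentamicin at 300 µg/mL. Kanamycin is fine for mRFP on pBBR1, but on RSF1010 it leaves under one copy per chromosome, probably through weak killing, whereas gentamicin holds about 40. First I'll confirm that wild type stops promptly and yields no survivors after ten days on drug-free plates. Then I'll run qPCR for the marker against dxs on this very construct, fully induced. A ratio below one means poor maintenance.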